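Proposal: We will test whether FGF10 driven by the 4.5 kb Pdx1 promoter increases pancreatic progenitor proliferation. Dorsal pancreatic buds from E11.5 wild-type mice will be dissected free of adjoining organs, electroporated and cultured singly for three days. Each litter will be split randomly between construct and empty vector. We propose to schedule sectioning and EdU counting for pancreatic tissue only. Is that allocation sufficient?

Review: Differences in age between litters would be the obvious objection, but randomising within litters answers it.

The schedule also appears to trust a promoter to confine a treatment. That can fail when cells outside its recognised territory both contain the construct and can switch it on. In whole transgenic embryos, Pdx1-driven FGF10 can turn weak, passing lung expression into lasting production, probably by maintaining the cells concerned. Around half of founders have lung malformations, some in a single lobe, so such projects must budget for every lobe.

Here the DNA arrives after the pancreatic bud has been isolated. The dish contains no lung to receive the construct, secrete its product or respond to it, and the dissection itself determines which organ is treated. The allocation is therefore sufficient. I recommend booking the pancreatic sectioning as proposed and comparing EdU counts between construct and empty vector within litters.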